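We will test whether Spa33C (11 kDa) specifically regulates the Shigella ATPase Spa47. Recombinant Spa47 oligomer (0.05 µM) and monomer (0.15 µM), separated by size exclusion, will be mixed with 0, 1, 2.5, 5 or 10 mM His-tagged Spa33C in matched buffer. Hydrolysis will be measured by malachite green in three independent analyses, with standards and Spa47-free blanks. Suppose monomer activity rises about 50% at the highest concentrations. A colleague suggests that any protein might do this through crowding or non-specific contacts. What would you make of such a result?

I'll convert the concentrations first. At 11 kDa, 1 mM Spa33C is 11 mg/mL and 10 mM is 110 mg/mL, roughly 8% of the solution volume and a 67,000-fold excess over monomer. That is real crowding territory. Spa47 becomes more active on oligomerizing, so a modest push toward self-association could yield 50%. Weak contacts, or protection of dilute enzyme from adsorption, could too. An unchanged oligomer wouldn't reassure me, since it is already assembled.

I also wonder about phosphate or ATPase contamination in so much protein. Spa47-free blanks at each Spa33C concentration should catch that, though I'd spike standards into those mixtures because concentrated protein can disturb malachite green.

So I think the colleague is right: a rise appearing only at these doses would not show specific regulation, and a non-specific effect is the likelier reading. I'd first check whether mM was meant to be µM. At 10 µM, or 0.11 mg/mL, crowding is negligible and the result would be much more persuasive. If mM is correct, I'd repeat in the micromolar range with carrier protein throughout, and compare an unrelated small His-tagged protein at equal mass concentration. Saturable activation unique to Spa33C would support specificity.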